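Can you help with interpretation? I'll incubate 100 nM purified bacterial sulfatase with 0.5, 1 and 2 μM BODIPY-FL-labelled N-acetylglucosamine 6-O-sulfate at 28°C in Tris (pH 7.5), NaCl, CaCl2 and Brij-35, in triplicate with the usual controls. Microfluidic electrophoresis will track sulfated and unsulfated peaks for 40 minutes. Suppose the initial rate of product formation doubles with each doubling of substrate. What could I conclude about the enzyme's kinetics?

Your readout detects BODIPY fluorescence and separates the labelled species by charge, so anything that removes the sulfate will give the same product peak. Spontaneous hydrolysis deserves a thought because it would also be first order in substrate, producing exactly this doubling without any enzyme. However, it would need to convert an appreciable fraction in 40 minutes, and a primary alkyl sulfate like this is extremely stable at pH 7.5 and 28°C. Calcium, Tris and Brij-35 won't change that materially. Without active enzyme, you should see a flat trace, as your no-enzyme control will show. Any unsulfated impurity in the stock would give a starting offset without adding to the slope.

The enzyme is also fairly concentrated, at one fifth of the lowest substrate concentration, so binding could deplete free substrate. That matters only if binding is tight, in which case the rate would flatten across your range. With the proportional response you describe, little substrate is bound and the correction is small.

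You can conclude that the reaction is first order in substrate from 0.5 to 2 μM, so the enzyme is far from saturation and Km is well above 2 μM. For scale, a Km of 2 μM would give only a 1.5-fold increase between 1 and 2 μM, whereas 20 μM would give about 1.9-fold. Your precision therefore sets how high a lower bound you can claim.

The slope of initial rate against substrate concentration, divided by 100 nM, gives kcat/Km for the labelled substrate, assuming the enzyme is fully active. Use rates in concentration units, since percentage conversion per minute will be the same at all three concentrations. These data cannot give kcat, Vmax or Km separately; for those you would need to raise the substrate until the curve bends.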